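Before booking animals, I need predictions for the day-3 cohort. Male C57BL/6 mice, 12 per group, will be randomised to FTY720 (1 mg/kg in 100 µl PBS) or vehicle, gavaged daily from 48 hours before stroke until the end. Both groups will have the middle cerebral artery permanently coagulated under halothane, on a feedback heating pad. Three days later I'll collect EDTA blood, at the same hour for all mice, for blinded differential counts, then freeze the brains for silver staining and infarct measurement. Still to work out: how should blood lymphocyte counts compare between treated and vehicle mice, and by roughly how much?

Blood lymphocyte counts should be roughly 70–90% lower in treated mice than in vehicle mice. Once phosphorylated, FTY720 causes lymphocytes to internalise the S1P1 receptors they need to leave lymph nodes. Counts fall within hours and stay low with daily dosing.

Could gavage deliver too little drug and hide an effect on infarct size? That would require poor absorption, but FTY720 is well absorbed orally, 1 mg/kg is ample for near-maximal lymphopenia, and the 48-hour lead-in establishes exposure before occlusion. Stroke and surgery may lower counts somewhat in both groups, but the drug's effect should be obvious with 12 mice each. Compare absolute lymphocyte counts per microlitre.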